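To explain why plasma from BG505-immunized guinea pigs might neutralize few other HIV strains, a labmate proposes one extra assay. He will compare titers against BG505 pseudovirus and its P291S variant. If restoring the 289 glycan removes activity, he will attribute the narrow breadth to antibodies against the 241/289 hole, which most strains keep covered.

That explanation could name the wrong site, because P291S also eliminates neutralization by some guinea pig C3/V4 antibodies. He should assay S241N, P291S and T465N individually, together with mutants at 339, 363, 392, 357–360 and 396. No single loss settles the target: C3/465 antibodies share sensitivity at 357–360 and 396, T465N affects several specificities, and S241N blocks some fusion-peptide antibodies. He should invoke the hole only if activity drops against S241N, survives N339A and the 357–360 change, and has a matching microscopy footprint.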